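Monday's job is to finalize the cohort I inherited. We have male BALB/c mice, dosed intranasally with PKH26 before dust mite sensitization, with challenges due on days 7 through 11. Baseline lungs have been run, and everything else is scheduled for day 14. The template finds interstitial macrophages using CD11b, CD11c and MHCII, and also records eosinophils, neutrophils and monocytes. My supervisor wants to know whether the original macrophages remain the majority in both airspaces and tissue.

Those three interstitial markers catch my eye, because dendritic cells express them too. They can also pick up PKH26 for a short while during allergen challenge, so I could be scoring them as original macrophages. Nothing scheduled would reliably reveal that uptake. Baseline, saline and final lungs may be clean, and so may monocytes and granulocytes.

I'll move four labeled mice from each arm to day 8, and again to day 12 if numbers allow. Each date needs a dye-free allergen mouse for the threshold. CD64 and MerTK go into every panel, including a repeat baseline, so I can assign identities before inspecting fluorescence. Then I'll tabulate positive cells and their share of each gate, since the dendritic cell pool may shrink.

If dendritic cells exceed controls, our answer must survive tighter exclusion and have support besides dye. This behavior is known from just one model, so I won't trust a lone negative day.

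I also shouldn't discard mice for interstitial labeling. I'll measure each compartment's starting fraction, adding Siglec-F to check for alveolar carryover.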